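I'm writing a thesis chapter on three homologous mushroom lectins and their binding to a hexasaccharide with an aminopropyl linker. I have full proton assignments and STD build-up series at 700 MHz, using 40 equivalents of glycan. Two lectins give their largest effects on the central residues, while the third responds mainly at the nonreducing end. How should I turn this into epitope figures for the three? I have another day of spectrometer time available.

Your signals come from glycans that repeatedly bind, receive saturation and leave. Binding also shifts their resonances, especially against aromatic side chains. In fast exchange, this adds a linewidth of roughly pΔω²/(πk), where p is the bound ligand fraction, Δω is the shift in radians per second, and k is the exchange rate. Even at 40 equivalents, a central contact can broaden until its STD disappears. Routine normalization would then make your third lectin look like an end binder.

1. Record the glycan alone with matching buffer, field and temperature. Mark anything already broad, perhaps beside the linker, as undetermined.

2. Before selecting reporter protons, overlay this reference on each lectin's off-resonance spectrum, including one without a relaxation filter. Inspect the width and height of every assigned signal. This comparison decides which figure you can draw. Uniform broadening locates nothing and may reflect shimming, viscosity or aggregation.

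3. Where there is no marked selective broadening, calculate STD = (I_off − I_on)/I_off and scale the initial build-up slopes to the largest. Slopes reduce relaxation bias but cannot restore missing peaks.

4. Where particular protons broaden severely only with lectin, draw no percentage map. Give them a symbol meaning "probably involved, STD unmeasurable", and give surviving protons with clear STD another.

5. Interpret the symbols together. A broadened center with terminal STD suggests that both regions participate, perhaps in alternative binding registers. Reserve "no contact detected" for sharp residues without STD.

6. Compare numbers only between lectins that passed the overlay check, and compare the rest in words.

Use your remaining time to add a competitor or more glycan, either of which should sharpen affected lines. Changing temperature or field tests for exchange. The evidence for this reading is limited, so these checks matter, and broadening alone gives neither distance nor affinity.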